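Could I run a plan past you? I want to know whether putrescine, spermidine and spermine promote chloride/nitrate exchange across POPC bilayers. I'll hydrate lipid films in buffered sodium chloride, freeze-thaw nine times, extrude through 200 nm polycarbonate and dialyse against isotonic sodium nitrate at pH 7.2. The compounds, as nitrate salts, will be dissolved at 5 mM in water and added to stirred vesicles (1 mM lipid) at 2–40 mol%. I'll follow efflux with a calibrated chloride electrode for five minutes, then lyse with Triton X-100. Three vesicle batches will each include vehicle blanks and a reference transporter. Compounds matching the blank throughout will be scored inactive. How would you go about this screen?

A flat trace is meaningful only if the compound reaches vesicles that still hold chloride. These polyamine salts are freely water soluble, so precipitation on addition is unlikely. At pH 7.2 they carry roughly two to four positive charges and may barely enter neutral POPC, but that would be a real reason for inactivity. Some chloride may escape during dialysis, although the reference transporter and final lysis will show whether a usable load remains.

The additions bring both water and counterions. The top dose is 0.4 mM, requiring roughly 8% of the sample volume. This dilutes external chloride and imposes a modest osmotic step, but the corresponding vehicle blank reproduces both. Spermine adds at most about 1.6 mM nitrate, which is small beside a typical isotonic bath. Using nitrate salts also avoids the chloride background of hydrochlorides and the pH rise caused by free bases.

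The electrode could respond to something other than chloride. Amines can complex silver at a silver chloride surface, but protonation strongly suppresses this at the stated pH and concentrations. Nitrate interference should be nearly constant across samples and blanks. Triton can disturb some electrode membranes, yet it enters after the kinetic measurement, and persistent effects should appear in the calibration and controls. Polyamines can also aggregate anionic vesicles, but they bind zwitterionic POPC weakly, making leakage by that route unlikely.

None of these risks appears large enough to justify a change, so the screen should go ahead as planned. With the reference transporter responding normally, a compound matching the blank can be scored with fairly high confidence as inactive in POPC at this pH, over these doses and five minutes.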